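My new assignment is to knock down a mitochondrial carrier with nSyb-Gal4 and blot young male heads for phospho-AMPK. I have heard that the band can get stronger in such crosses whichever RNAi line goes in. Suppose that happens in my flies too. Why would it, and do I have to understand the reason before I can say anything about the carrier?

The effect itself is real. In these heads, a hairpin driven by nSyb-Gal4 typically brings phospho-AMPK to two or three times the driver-only level, even if it is aimed at a worm gene with no fly counterpart to silence. An undriven hairpin does not do this, so the trigger is Gal4-driven expression of the construct.

Beyond that, my answer has to be that the mechanism is unresolved. Engaging the RNAi machinery might be responsible, but heavy expression of any UAS transgene might do the same. I should not write either down as the cause. Adding driven UAS-lacZ would tell me whether a transgene without a hairpin also raises my signal.

Fortunately, the right control works without an explanation. Driver-only flies cannot supply it, and a second carrier hairpin could just repeat the artifact. I will cross nSyb-Gal4 to a non-targeting hairpin in a matching background and put those heads on every gel. A similar rise in both will leave the carrier's role open. I will credit the carrier only if its knockdown stands clearly above that control.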